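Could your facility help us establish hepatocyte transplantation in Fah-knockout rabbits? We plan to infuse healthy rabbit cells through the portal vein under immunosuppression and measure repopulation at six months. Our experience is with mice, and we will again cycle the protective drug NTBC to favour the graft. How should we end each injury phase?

The tempting choice is your familiar weight-loss trigger, but that would export a rule beyond the system that set its timing. Such rules predict the old system's speed. Rates for one DNA strand displacing another, for instance, run about tenfold too high when applied to a synthetic DNA mimic, probably partly because its pairing is harder to break.

Here the imported rate is the mouse's slow decline. Fah-deficient rats fail much sooner, with weight an unreliable witness to liver injury. I can only suspect this in rabbits, but it would cost you recipients before their grafts grew.

In rats even a reduced dose can kill if continued, so rescue is scheduled: seven days at 0.2 mg/L, then four at 5 mg/L. Establish your own figures in small untransplanted groups, comparing weight with liver enzymes. Find a dose that injures while prolonging survival, then the longest phase tolerated repeatedly. Fix that duration, allowing weight loss or illness only to shorten it.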